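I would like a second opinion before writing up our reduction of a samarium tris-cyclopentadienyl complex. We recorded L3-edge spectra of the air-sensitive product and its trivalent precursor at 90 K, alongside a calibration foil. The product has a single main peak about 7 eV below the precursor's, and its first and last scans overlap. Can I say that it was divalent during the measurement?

Yes, you can read this directly from the peak position. That test becomes weak when the added electron enters a 5d orbital, as in the holmium analogue, where the shift is under 1 eV. Your metal is samarium, whose added electron enters 4f and gives the full 7–8 eV shift. Overlay the normalized spectra and inspect the product at the precursor's peak energy, where Sm(III) would appear. With no peak there and no change between scans, report the sample as predominantly Sm(II) throughout the measurement.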